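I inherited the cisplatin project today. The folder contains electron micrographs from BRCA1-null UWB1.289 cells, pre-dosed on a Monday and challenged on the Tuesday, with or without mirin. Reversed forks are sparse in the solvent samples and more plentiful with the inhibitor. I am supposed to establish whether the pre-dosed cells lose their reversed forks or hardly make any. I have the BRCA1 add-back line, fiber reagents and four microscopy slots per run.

My first impulse is to cross pre-dose with mirin, but both explanations could give rescue. Mirin also reduces visible gaps and might turn repriming forks toward reversal. That mechanism is unsettled, yet I cannot treat the drug as neutral.

I will spend the slots on null and add-back cells, each challenged with or without pre-dosing, and leave mirin out. The add-back protects reversed forks, so a drop there would mean fewer are made. It may be only about a third, so I need repeat runs.

Fibers will address destruction. I will give 20 minutes of IdU, then 60 of CldU with cisplatin, and measure IdU in two-color tracts. Challenge-only nulls should show around 30% shortening, preventable by mirin. If pre-dosed nulls do too, degradation stands.

If their tracts hold, I can exclude only extensive resection. To argue for rare formation, I also want lower add-back reversal and more internal daughter-arm gaps, scored away from junctions and confirmed with S1. Then I will see whether PRIMPOL knockdown revives degradation and whether overexpression suppresses add-back reversal.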